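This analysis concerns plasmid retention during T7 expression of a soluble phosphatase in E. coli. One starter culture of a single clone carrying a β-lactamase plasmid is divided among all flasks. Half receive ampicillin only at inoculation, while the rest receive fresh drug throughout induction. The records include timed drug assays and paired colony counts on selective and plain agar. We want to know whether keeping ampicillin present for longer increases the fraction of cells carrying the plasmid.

These counts arise as plasmid-free cells appear and outgrow producers once the drug stops inhibiting them. When a weakened marker prolongs ampicillin's life, it also reduces enzyme synthesis, and crediting selection then requires an antibiotic-free comparison. Here every flask contains the same construct, so that ambiguity is absent. We will therefore compare the dosing schedules directly. Retention will be selective colonies divided by plain-agar colonies, with uncertainty estimated across replicate flasks. Higher retention under replenishment, accompanied by a longer measured inhibitory period, will be attributed to sustained selection.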